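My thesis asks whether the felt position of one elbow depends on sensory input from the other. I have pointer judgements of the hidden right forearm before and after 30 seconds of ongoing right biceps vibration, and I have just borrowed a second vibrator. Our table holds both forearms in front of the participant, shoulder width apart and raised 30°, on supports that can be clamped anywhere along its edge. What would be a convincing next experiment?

Most people would simply add left vibration and see whether the illusion disappears. It will mostly survive, which makes a real influence easy to dismiss. With parallel forearms, expect a fall of only 2–3°, roughly a fifth. That fall alone could also be blamed on distraction.

Make posture your decisive control. Test the left forearm both parallel and swivelled outward 90°, still raised 30°, where its influence should largely vanish. Cross these postures with left vibration on or off, always vibrating the right, and randomise three or more repeats each.

Precede each baseline with a three-second flexor contraction of both arms at 30–50% effort. Take the second judgement during vibration, after 30 seconds at 70–80 Hz and about 1 mm, and let baselines recover between trials.

Calculate each person's one-arm minus two-arm illusion, then test whether this is greater in the parallel posture. Check that the left arm's own illusion survives rotation. Because existing evidence is sparse, use your own pilot variability to power for a 2° interaction.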